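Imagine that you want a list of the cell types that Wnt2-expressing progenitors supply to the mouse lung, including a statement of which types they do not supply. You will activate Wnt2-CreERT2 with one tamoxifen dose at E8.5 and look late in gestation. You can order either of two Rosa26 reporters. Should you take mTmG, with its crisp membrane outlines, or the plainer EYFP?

Take EYFP. It is tempting to think that two reporters at one locus will mark the same cells, leaving you free to pick the prettier picture. Yet with this driver and timing, EYFP usually gives you more than tenfold the labeled lung cells, probably because it recombines more readily. A thinly labeled lineage looks smaller than it is, and a whole fate can slip past you. Capillary endothelium is one that EYFP reveals and mTmG tracing can overlook.

Now, what about the cell types you hope to rule out? Even EYFP cannot be trusted to mark every descendant. When a compartment looks blank, first examine thick slices, about 150 μm, by confocal microscopy with a marker for that cell type. Next, mate your driver to an EYFP/mTmG animal and compare siblings carrying each reporter. Induce two or three litters, keeping one more untreated to reveal leak. Use flow cytometry with separate GFP and YFP filters for totals, and matched imaging for the blank compartment. So order EYFP, and write "not detected" beside every blank until that comparison is done.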